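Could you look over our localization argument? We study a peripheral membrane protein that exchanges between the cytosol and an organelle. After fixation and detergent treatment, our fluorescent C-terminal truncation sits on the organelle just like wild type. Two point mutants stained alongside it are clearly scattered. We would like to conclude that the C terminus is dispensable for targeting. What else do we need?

You need live measurements. Detergent can remove unbound protein, so a truncation that has lost most targeting may look normal. Your scattered mutants could target equally well, since processing can also destroy real localization.

Image all constructs alive at comparable, near-native levels, defining the organelle with an independent marker. For 20–30 cells each, divide background-subtracted construct fluorescence summed over the organelle by the whole-cell total, and compare with wild type. Labs' experiences differ, so check each construct after processing too. Reserve "dispensable" for a live share close to wild type's.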